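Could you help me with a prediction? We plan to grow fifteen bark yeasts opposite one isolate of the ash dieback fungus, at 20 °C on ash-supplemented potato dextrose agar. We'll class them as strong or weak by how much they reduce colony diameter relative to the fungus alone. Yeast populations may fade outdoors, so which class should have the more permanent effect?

You're asking what happens after a pressure lifts, using a measurement made while it is applied. Restricted growth can be entirely reversible, and fatal damage can arrive too late to affect size. With this fungus, late lysis may explain why some modest inhibitors kill. I wouldn't expect your classes to predict permanence, and you could easily label a lethal yeast weak.

Test recovery directly. Cut matching plugs of fungal mycelium from all the plates, weak class and controls included, and give them about two weeks on fresh agar. Normal regrowth means the effect was temporary. None suggests killing, unless yeast grows out too and is still suppressing it. Run at least two fungal isolates, since their fates can differ sharply, and judge inhibition against a non-antagonistic yeast, which also costs the fungus some growth. Then classify each yeast by inhibition and regrowth, separately for each isolate.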